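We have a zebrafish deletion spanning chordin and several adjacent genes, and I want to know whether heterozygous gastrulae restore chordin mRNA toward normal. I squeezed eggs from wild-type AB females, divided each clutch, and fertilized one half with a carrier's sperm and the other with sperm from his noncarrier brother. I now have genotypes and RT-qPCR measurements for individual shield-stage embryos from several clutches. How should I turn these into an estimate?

An ordinary comparison within clutches will do the job. A large deletion becomes a problem for this design when a carrier female makes the eggs, since altered egg contents can lift zygotic expression and pass for compensation. Here, both halves of each clutch came from one wild-type female. Her contribution is shared, and you need no further cross to account for it.

Confirm that your reference genes lie outside the deletion and are stable across genotypes. Normalize each embryo's chordin measurement to them and convert it to a linear quantity, allowing for primer efficiency. Within each clutch, divide the heterozygote mean by the wild-type mean, then average those ratios to obtain R.

The share of missing expression restored is 2R − 1, which runs from zero at R = 0.5 to full recovery at R = 1. Calculate a confidence interval for R with clutches as the replicates, and transform its endpoints by the same formula. Plot the individual clutch ratios beside the estimate so readers can judge its consistency.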